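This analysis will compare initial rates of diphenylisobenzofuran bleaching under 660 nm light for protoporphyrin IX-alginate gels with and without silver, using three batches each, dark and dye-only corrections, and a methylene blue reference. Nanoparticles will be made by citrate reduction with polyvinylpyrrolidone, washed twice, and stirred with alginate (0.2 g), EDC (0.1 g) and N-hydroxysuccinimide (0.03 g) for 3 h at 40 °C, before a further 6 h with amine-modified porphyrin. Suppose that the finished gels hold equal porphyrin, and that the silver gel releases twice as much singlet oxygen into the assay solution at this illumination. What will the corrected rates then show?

If this comparison misled you despite clean controls, the first step I'd revisit is the long, warm coupling. Silver particles could etch or aggregate there, and neither dark wells nor methylene blue would reveal it. Polyvinylpyrrolidone and alginate both help stabilise them, though, and 40 °C is mild. More decisively, your twofold release is a property of the finished gel, so any change in the particles is already included. It could affect your explanation of the enhancement, but not the rate that follows from it.

The next candidate is bleaching that needs both silver and light but doesn't involve singlet oxygen, since dark and dye-only corrections would miss it. Diphenylisobenzofuran does react with some radicals. To turn a ratio of 2 into 2.5, however, that route would have to supply half the entire rate of the silver-free gel. Ordinary citrate-derived silver particles absorb mainly near 400–450 nm and only weakly at 660 nm, and the dye itself is essentially transparent there, so I'd expect a small contribution. An illuminated silver-alginate gel without porphyrin would measure it directly.

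Finally, silver and porphyrin both absorb near the dye's reading wavelength of about 410 nm. A constant background drops out of the slope, and leakage in the dark is covered by your correction. Only a substantial light-driven change in that background would distort the ratio, which is unlikely over a short initial interval with washed gels kept out of the reading beam.

You should see the silver gel bleach the dye at about twice the corrected initial rate of the silver-free gel. With the same starting dye concentration, solvent and geometry, the dye traps the same fraction of released singlet oxygen in each case. Normalising both to methylene blue preserves that ratio, which you can report as a twofold increase in singlet oxygen delivered to solution at 660 nm.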